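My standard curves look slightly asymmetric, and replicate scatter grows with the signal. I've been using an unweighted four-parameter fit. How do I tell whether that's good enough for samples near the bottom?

Back-calculate your standards and look at percent error, since R² hides low-end bias. With scatter growing with signal, an unweighted fit gives the top standards too much influence, so weighting will probably help.

Refit several existing runs with 1/Y² weighting, or 1/Y if the SD grows more like the square root of the signal. Try a weighted five-parameter fit only if the residuals still show the same curved pattern across runs.

Then test independently prepared controls in sample matrix at two or three low concentrations, with five replicates in each of three runs. Keep the simplest model giving 80 to 120% recovery and a concentration CV within 20% where your samples fall. If your current fit passes, it's good enough. If none does, dilute samples less or report them as below the quantification limit.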